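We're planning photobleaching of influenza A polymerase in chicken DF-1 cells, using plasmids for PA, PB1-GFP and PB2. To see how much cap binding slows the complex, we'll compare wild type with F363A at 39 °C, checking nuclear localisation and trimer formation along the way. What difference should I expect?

Your prediction depends on everything that the alteration removes, and your checks cover only the complex's own integrity and location. A targeted change can also disable a neighbouring function, whose effects then get charged to the target. In dendritic cells, depleting Sec22b to block one transport route can also strip out a class of endosomes, possibly by misrouting, while routine markers look fine.

For you, the unseen casualty could be contact with a slow nuclear partner. I'd expect faster recovery, but it could occur even if caps restrain nothing. In human 293T cells, F363A assembles properly, loses most RNA polymerase II (Pol II) association and moves roughly fourfold faster. The lost contact is probably part of the explanation. Whether chicken cells behave alike needs testing.

Pull down tagged PB1 from DF-1 cells and compare endogenous serine-5-phosphorylated Pol II per complex. Add F404A, which keeps Pol II and normal mobility in 293T cells. Reports conflict on its cap-dependent activity, so establish that your version has lost cap binding and cap-dependent transcription. If both mutants are verified and only F363A speeds up, suspect its additional defect.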